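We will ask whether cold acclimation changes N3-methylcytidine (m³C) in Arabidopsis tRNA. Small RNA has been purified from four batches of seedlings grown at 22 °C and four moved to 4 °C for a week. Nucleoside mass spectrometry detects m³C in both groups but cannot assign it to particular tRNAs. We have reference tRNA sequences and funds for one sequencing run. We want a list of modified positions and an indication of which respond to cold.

We will reverse transcribe with ProtoScript II in its supplied buffer, with 1 mM dNTPs and 10 mM DTT, at 42 °C. Although derived from M-MuLV, it reads through m³C and frequently inserts a wrong base, leaving a mismatch that locates the site. HIV-1 RT and RT-1306 might seem more promising, but neither low general fidelity nor evolution for m¹A establishes performance at m³C. ProtoScript II tends to stop less than HIV-1 RT and mutate slightly more than either.

Each sample will receive a synthetic m³C spike-in before 3′ adapter ligation. Two-thirds of the ligated RNA will be treated with AlkB D135S demethylase for two hours at 25 °C, and the rest will form untreated replicates. Reverse transcription will run for one hour at 42 °C and then 16 hours at 35 °C, an extension of unproven benefit. The second adapter will be ligated to the cDNA so that truncated products survive.

Spike-in reads will be classed as stopping before the site, stopping just after it, or reading through. Our performance measure is mutated read-through reads divided by all reads reaching the site, including stops. Support for the enzyme ranking is limited to one sequence context, and more magnesium might help the HIV enzymes, so any proposed substitute will be judged by this measure.

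At each cytidine, mutation rate will be non-C calls divided by coverage, with C-to-T expected to dominate. AlkB sensitivity will be 1 − (treated rate / untreated rate). Initial calls will require at least 20 reads, 20% mutation and 50% sensitivity, adjusted for background at unmodified cytidines and replicate agreement. We will inspect position 32 of serine and threonine tRNAs first.

Differences between temperatures will be reported as relative changes, since absolute occupancy needs calibration. New positions will remain candidates until independently confirmed.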